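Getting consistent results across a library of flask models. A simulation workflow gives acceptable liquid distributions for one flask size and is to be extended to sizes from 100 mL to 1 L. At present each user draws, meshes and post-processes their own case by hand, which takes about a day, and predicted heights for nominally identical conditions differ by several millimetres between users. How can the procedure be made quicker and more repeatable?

Replace the manual steps with one scripted, version-controlled template that takes flask size, fill, speed, orbit and fluid properties.

1. Generate each geometry from measured inner dimensions, since flask sizes aren't scaled copies of one another. Make the rounded base join the cone tangentially, because even a slight hand-drawn kink there can lower the predicted crest by millimetres.
2. Mesh automatically with fixed wall-layer rules, checking convergence on the 100 mL and 1 L flasks.
3. Fix the contact angle, Courant limit and stopping criterion, and flag volume drift above 1%.
4. Extract height one way, such as the 0.5 liquid fraction contour above the inner base, excluding the wall film and averaging over five revolutions.
5. Validate each size against a measurement, and rerun a reference case after any template change.

Start by having everyone post-process the same result. If their heights still differ, step 4 is your quickest gain. If they agree, compare how each person drew that join.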